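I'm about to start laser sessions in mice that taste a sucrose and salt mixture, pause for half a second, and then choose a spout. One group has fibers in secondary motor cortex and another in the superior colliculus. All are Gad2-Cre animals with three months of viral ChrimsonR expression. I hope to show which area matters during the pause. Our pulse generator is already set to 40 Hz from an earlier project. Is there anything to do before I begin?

Yes, find the slowest train that fully silences each area. Cortical inhibition can long outlive channel and synaptic decay, so 40 Hz could disrupt spout selection and falsely implicate the pause.

Using 2 ms pulses at 2 mW, begin with 10 Hz for cortex and 20 Hz for colliculus. Neither figure is well established, so bracket both during awake optrode recordings in mice with equal expression time. Speed up if spikes reappear between pulses, and slow down if suppression carries into the choice period.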